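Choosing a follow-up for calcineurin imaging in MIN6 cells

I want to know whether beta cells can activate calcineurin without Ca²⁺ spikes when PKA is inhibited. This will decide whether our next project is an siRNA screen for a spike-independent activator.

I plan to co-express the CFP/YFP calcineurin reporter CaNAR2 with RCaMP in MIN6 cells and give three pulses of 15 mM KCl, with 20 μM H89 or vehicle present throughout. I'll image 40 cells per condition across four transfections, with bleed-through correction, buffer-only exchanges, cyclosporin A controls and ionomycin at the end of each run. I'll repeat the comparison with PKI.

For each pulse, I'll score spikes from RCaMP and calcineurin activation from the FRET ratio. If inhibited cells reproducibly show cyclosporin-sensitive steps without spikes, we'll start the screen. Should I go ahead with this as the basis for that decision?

KCl acts by depolarizing the cell and opening voltage-gated calcium channels, so a calcineurin step timed to a KCl pulse already hints that calcium entered. Your decision depends on a flat RCaMP trace meaning that there was no calcium rise able to activate the enzyme, and none of the listed controls establishes that.

Depending on the variant, RCaMP is half saturated at several hundred nanomolar to more than a micromolar. Calcineurin with calmodulin can respond to modest rises, and anchored calcineurin near channels sees calcium that barely registers in a whole-cell average. CaNAR2 also accumulates dephosphorylation, so a small, brief signal can leave a lasting step.

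Inhibiting PKA makes this mismatch more likely. PKA supports calcium channel activity, and 15 mM KCl is a mild stimulus, so inhibition could shrink the response below your spike threshold. If it also reduces the phosphorylation opposing calcineurin on the reporter, less phosphatase activity will give a visible step. You could then get exactly your predicted result through ordinary calcium and calmodulin signaling.

Your controls do deal with other problems. Bleed-through correction and buffer exchanges cover optical and handling artifacts, and PKI addresses the off-target effects of H89. But cyclosporin only shows that the step needs calcineurin, and ionomycin only shows that RCaMP responds to a very large rise. Four transfections would reproduce a detection limit as faithfully as a new mechanism.

I would not start the screen on this criterion, as I think missed calcium is considerably more likely than a new activator. First repeat the PKI experiment with calcium entry prevented, giving the KCl pulses during brief exchanges into calcium-free EGTA buffer and then restoring calcium to show that the same cells can still step. Alongside that, measure the responses in both buffers with a more sensitive indicator such as Fura-2, using sister dishes without CaNAR2 to avoid spectral overlap.

If small rises appear or the steps vanish without external calcium, the known pathway is the best explanation, and a screen would probably return channels and calmodulin. If the steps persist with entry prevented and Fura-2 flat, you have a reasonable basis for the screen.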